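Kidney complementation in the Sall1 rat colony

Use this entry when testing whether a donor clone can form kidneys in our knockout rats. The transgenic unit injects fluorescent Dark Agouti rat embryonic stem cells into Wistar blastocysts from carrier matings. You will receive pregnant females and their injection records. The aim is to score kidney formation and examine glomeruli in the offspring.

1. Collect at term as usual. An E13.5 harvest is needed for rat cells in mouse hosts, where embryos chimeric enough for rescue seem not to outlive E14.5. Our donors and hosts are both rats, so that restriction is irrelevant.
2. Genotype each host and count its kidneys, because only nulls can demonstrate rescue.
3. Divide kidney-bearing null chimeras by all live null chimeras, so that normal littermates do not inflate the rate.
4. Section the kidneys directly and check donor labelling. Glomeruli have formed by term, making culture unnecessary.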